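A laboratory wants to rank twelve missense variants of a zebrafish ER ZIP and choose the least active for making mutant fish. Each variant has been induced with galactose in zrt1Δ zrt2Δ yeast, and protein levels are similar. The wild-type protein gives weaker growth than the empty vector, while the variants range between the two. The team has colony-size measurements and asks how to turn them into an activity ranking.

Each colony's size reflects the host's baseline growth, the burden of expression and the effect of moving zinc from the ER into the cytosol. That movement could hurt through luminal depletion or, even in an uptake mutant, cytosolic excess. Size alone therefore cannot rank activity.

Added zinc may aggravate either excess or unrelated sickness. Intracellular chelation should relieve excess, but not burden or depletion, so it separates the causes.

Plate every strain on galactose with and without 20 µM TPEN, reducing the dose if the vector struggles. For each, calculate R = colony size with TPEN − colony size without it. Require a reproducibly positive R for wild type, because a shrinking gap could merely reflect an inhibited vector.

If that holds, variants with a rescuable defect probably retain transport, and those resembling the vector on both plates are the best loss-of-function candidates. Sick, unrescued variants remain unresolved.

This pattern has little precedent, so confirm that the chosen variants fail to lower ZRT1 promoter-luciferase as wild type should. Harm in fish may arise by a different mechanism.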